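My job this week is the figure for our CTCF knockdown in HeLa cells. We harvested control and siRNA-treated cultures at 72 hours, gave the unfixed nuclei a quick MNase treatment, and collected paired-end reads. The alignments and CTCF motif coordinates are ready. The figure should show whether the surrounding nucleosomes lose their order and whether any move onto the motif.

I should profile nucleosomes with 162–188 bp fragments and give 122–137 bp fragments their own panel. Bound CTCF sites can produce the shorter class, while gentle digestion leaves many neighbouring nucleosomes with extra linker. An ordinary mononucleosome window could show central signal in both cultures, hiding a switch from factor to nucleosome. I'll exclude 138–161 bp, despite its containing 147 bp.

Since findings elsewhere are mixed, my control must justify those cutoffs. I'll graph fragment size against midpoint position and make sure the long window starts beyond the central cluster while keeping the flanks.

After confirming similar digestion, I'll process both cultures identically, tallying midpoints per 10 bp, averaging over three bins and scaling to the plot-wide mean. Clusters defined by control central signal will show whether subsets respond differently.

A central hole in the long track won't earn the label "nucleosome-free", because my cutoff could exclude fragile nucleosomes. I'll request H3 ChIP from light and heavier digests, where falling central H3 would suggest them. I also need CTCF ChIP from both cultures before calling any site vacated.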